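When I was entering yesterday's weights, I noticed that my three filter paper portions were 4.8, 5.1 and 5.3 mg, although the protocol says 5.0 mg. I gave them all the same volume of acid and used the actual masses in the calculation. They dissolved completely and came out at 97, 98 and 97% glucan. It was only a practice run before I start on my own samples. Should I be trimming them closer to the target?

No, there's no need to trim them closer. The 5.0 mg is a target, and what matters is knowing the actual mass and using it in the calculation, as you did. Keeping the acid volume the same was also right, because the acid is in such large excess that a few tenths of a milligram makes no difference. Complete dissolution and 97, 98 and 97% glucan are just what you'd hope for from filter paper.

Anything from about 4.5 to 5.5 mg is fine, and extra trimming only gives the paper more time to pick up moisture. You're ready for your own samples, and a few habits will help there:

- Include a filter paper portion in every batch. You now know what it should give, so it will help you tell an unusual sample from a bad run.
- Dry the samples, keep them in a desiccator and weigh them promptly, since absorbed water lowers the apparent glucan.
- Grind them finely and stir them well into the concentrated acid, because powders can form lumps that stay dry inside.

If your samples contain lignin, expect some residue and lower totals than the paper gave, even when the hydrolysis has worked perfectly.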